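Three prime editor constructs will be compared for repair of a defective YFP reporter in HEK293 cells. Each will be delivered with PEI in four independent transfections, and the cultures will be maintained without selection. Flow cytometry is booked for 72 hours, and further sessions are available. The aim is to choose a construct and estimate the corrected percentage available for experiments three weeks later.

**Endpoint.** Constructs will be ranked by their stabilized YFP-positive fraction on a common day. We anticipate a decline after 72 hours, even with a neutral repair, because corrected cells probably bear the greatest transfection toxicity. Projecting the first reading forward would overstate supply.

**Sampling.** Since that expectation rests on sparse evidence, readings will continue at three-day intervals until stable. Each transfection's retention will equal its final fraction divided by its first.

**Attribution.** Sorted positives will recover before being combined 1:1 with recovered negatives and, in other wells, parental cells. Ratios will be recorded on days 0, 3, 6, 9 and 12. Level mixtures beside declining original cultures will be attributed to delivery. Parallel cultures with and without reporter-linked selection will assess silencing.

**Contingency.** Inadequate late yield will prompt testing of low-toxicity reagents. If these fall short, we will compare transient delivery with piggyBac integration of the guide and an editor-P2A-puromycin resistance cassette under continuous selection. CAG will replace CMV, which can underperform after integration. Weak editing after one week will trigger an editor expression check ahead of any guide redesign.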